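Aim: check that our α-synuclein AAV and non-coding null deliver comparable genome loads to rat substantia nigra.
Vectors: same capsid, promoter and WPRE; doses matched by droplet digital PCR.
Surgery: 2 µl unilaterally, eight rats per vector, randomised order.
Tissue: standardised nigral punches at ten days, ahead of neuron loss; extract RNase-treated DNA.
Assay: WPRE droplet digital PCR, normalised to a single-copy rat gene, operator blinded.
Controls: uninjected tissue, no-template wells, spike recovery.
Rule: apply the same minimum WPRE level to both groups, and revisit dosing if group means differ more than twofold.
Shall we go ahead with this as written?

The α-synuclein insert is the one component that could treat the two groups differently, because besides being expressed it can kill the neurons holding the genomes. At a late harvest, equal delivery could then look like underdosing. Sampling at ten days, ahead of neuron loss, removes that explanation. Early inflammation might add some host nuclei and dilute the normalised signal, but it would have to roughly double the DNA in a punch to create a twofold difference alone, which is unlikely.

WPRE also has a second role, since it is transcribed and boosts expression. In an RNA assay, different stability of the coding and non-coding transcripts could make equal loads look unequal. You are measuring RNase-treated DNA without reverse transcription, so that doesn't apply, and the same target in both vectors justifies the same minimum level.

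The shared capsid should give comparable uptake, and droplet digital titration matches doses in the units you are measuring. Injection brings reflux and placement variation, while punching includes some untransduced tissue, but randomised surgery and standardised sampling give neither a reason to favour one vector. Eight rats per group is reasonable for a coarse twofold rule. Extraction can carry over inhibitors or stray vector, which your spike recovery, uninjected tissue and no-template wells address.

Extraction will also release genomes from any capsids that haven't uncoated, so the count includes more than transcriptionally active copies. That would matter for a claim about expression, but your aim is tissue genome load, measured at the same time with the same capsid.

Go ahead as written.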